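Whatever carries an agent into a system can have effects of its own, and a control that omits both will assign them all to the agent.

Acid and base pumped into opposite sides of a shallow well can switch a surfactant on and off. The accompanying vortices suggest surface tension at work, yet persist when no surfactant can form, possibly because the feeds differ in density.

Likewise, calcium can appear to activate a transporter in charged lipid vesicles, even one lacking its calcium sensor. Magnesium works equally well, probably because either ion stabilises the membrane. Each comparison changes more than the feature of interest.

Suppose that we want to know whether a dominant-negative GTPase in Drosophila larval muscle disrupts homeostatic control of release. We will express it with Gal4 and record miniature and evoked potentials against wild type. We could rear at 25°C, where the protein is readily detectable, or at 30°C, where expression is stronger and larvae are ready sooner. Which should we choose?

Gal4 and warmth deliver the protein, much as the feeds deliver the surfactant, and like calcium they can affect more than the intended target. Choosing 30°C risks crediting the GTPase with both smaller quanta and failed compensation.

These effects cannot be deduced from the analogies. A muscle driver alone, by an unknown mechanism, can lower quantal size by 35–40% at 30°C and raise quantal content by about half. Heat also limits compensation for impaired receptors, which can be partial at 29°C and absent at 30°C.

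Choose 25°C, but add heterozygous driver controls, since even there quantal size can fall by a quarter. Test the GTPase against them, and check transgene-only larvae against wild type. Do not require a difference from both baselines, because failed compensation can give a wild-type quantal content. If expression proves insufficient and you rear warmer, treat any release phenotype as provisional until it is reproduced in cooler conditions.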